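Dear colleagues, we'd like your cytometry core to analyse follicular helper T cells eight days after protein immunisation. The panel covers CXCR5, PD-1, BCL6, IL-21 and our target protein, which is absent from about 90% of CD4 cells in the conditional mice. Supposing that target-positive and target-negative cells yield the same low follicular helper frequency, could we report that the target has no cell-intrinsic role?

We can run that, but notice that your few normal cells would be differentiating amid mutants, in a lineage that secretes one of its own supporting factors. Wherever support is produced communally, its loss can hold back cells that have nothing wrong with them.

IL-21 is the candidate here. If the mutant majority supplies little, target-positive cells might also suffer, narrowing the difference and hiding a real requirement. Limited evidence shows this pattern in Th2 responses, probably owing to IL-4. We only suspect it in your system, where IL-6 may cover the shortage.

Two equally low frequencies would therefore be insufficient to exclude an intrinsic role. Please include identically immunised control mice. If their cells outperform your target-positive cells, move to mixed chimeras, with CD45.1/CD45.2 control and CD45.2 mutant marrow at 1:1 in irradiated CD45.1 hosts. Rest them for at least eight weeks before immunising, and make some with control marrow alone. We'll compare the donors within each animal. Mutant failure beside a healthy control response means an intrinsic defect, while normal responses from both suggest an environmental one. If both remain low, repeat with less mutant marrow.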